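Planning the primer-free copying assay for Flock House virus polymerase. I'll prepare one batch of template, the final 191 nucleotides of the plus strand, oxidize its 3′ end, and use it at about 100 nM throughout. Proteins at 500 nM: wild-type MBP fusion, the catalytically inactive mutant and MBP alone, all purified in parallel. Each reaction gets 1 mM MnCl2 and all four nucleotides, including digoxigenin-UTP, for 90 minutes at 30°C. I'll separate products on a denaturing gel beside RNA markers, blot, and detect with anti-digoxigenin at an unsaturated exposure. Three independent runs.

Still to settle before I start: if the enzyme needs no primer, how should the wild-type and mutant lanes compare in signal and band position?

Let's draw the template and ask where label can go. An RNA with a free 3′ hydroxyl can be tailed, or can fold back and prime its own extension. Periodate oxidation blocks both routes, provided the RNA ends in a ribose with adjacent 2′ and 3′ hydroxyls. An ordinary run-off transcript has that end, so the chemistry suits our material. Labelled product should then be a newly started strand.

Could the opened ribose hinder initiation? We have altered the end where copying begins, so efficiency might change. But the bases and the rest of the backbone remain intact, and the new strand grows from an incoming nucleotide's hydroxyl. Oxidation would have to nearly abolish initiation to change our answer, which is unlikely with manganese present and sensitive detection. Every lane also gets the same batch, so a partial reduction would dim the wild-type signal without creating a difference from the mutant.

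We should also consider incomplete oxidation, because tailing of leftover free ends would give a band near template size. Oxidation with fresh, excess periodate is normally close to complete, so we expect little of this. A reaction with only the UTP and digoxigenin-UTP mix would confirm it, since that permits tailing but not full-length copying. Any labelling by bacterial contaminants should also appear in our parallel mutant preparation.

So, if the enzyme needs no primer, we expect a clear wild-type band at about 191 nucleotides, perhaps running slightly high because of the bulky digoxigenin groups, with possibly some fainter short products. We do not expect a major hairpin product near twice that length. The mutant lane should be blank or at background, like MBP alone, because the unlabelled template is invisible to the antibody. That pattern would support primer-independent initiation.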